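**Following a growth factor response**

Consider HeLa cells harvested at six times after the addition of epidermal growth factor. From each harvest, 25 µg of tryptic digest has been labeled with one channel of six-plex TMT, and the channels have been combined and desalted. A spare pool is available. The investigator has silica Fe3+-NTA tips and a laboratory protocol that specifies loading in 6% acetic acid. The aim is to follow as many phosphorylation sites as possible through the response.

This pool should be loaded in 0.5% aqueous acetic acid, near pH 3 and free of acetonitrile. Although TMT leaves phosphate groups intact, tagged phosphopeptides can escape both Fe3+-NTA and TiO2 under conditions suited to untagged ones. On Fe3+-NTA, even 6% acetic acid can be too harsh.

Equilibrate the tip and dissolve the sample in the mild buffer. After loading, wash with 1% trifluoroacetic acid in 80% acetonitrile, followed by mild buffer. Elute with 200 mM ammonium dihydrogen phosphate, then desalt.

Neither purity nor reporter ratios reveal losses, so first divide the spare pool between the two loading buffers and compare precursor areas. Dry, desalt and mildly re-enrich each flow-through together with its washes. A peptide's recovery is approximately its first-eluate area divided by its summed area in both eluates. Material that binds neither time makes this an overestimate.

Support for the recipe is limited to human digests, six-plex TMT and homemade silica tips. Other resins and TMTpro require their own pilots, and the recipe should not be applied to TiO2.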